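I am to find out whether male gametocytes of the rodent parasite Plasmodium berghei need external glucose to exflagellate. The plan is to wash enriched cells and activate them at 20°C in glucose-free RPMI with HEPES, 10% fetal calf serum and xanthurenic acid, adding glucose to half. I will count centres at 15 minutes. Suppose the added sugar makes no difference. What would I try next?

I would be adding a pure compound on top of material taken from a living thing. Such material often brings its own supply, leaving the untreated sample already treated. Human UDP-glucose dehydrogenase purified from bacteria is like this: it arrives holding a mimic of its natural inhibitor, and behaves as inhibited before anyone adds any.

My likely carrier is the calf serum. It could feed the control enough sugar for me to dismiss a true requirement.

The enzyme can be stripped clean, but I shouldn't simply discard the serum. In P. falciparum, that makes exflagellation erratic even with plenty of glucose, apparently through loss of some other component. There, 0.1% human serum gives full exflagellation with glucose and none without, since it adds only about 5 µM against a half-maximal need near 100 µM.

For my species and serum, that is only a starting guess. I'll test 10%, 2%, 0.1% and zero, each with and without 2 g/L glucose, in three independent preparations, matching the washes to each medium. I'll look for a level where the glucose arm reliably equals the fully supplemented control while its partner stays inactive.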